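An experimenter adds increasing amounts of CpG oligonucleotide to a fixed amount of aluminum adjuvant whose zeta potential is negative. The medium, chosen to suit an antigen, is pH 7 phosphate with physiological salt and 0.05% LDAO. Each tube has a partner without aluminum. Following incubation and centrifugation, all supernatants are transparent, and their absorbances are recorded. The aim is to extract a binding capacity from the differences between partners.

Both partners contain LDAO, so neither shows what complete recovery looks like. Although mostly uncharged at pH 7, this detergent at 0.05% can deplete CpG without visible cloudiness, probably through precipitation by its protonated form.

Let C be the added concentration and f the fraction truly adsorbed. Suppose a fraction r of the unbound CpG stays dissolved. The sample supernatant then contains C(1 − f)r. Its partner contains Cr₀, where r₀ is recovery without aluminum. Hence

Apparent binding = 1 − (1 − f)r/r₀.

Nothing guarantees that r equals r₀, so the estimate may be high or low. Using the input as reference instead gives 1 − (1 − f)r, which suggests binding even when f is zero. Since a negative surface repels CpG, incompatibility should be the first explanation considered.

The procedure follows from needing recovery to equal one.

First, compute the final detergent concentration, counting every stock. At each pH of interest, make aluminum-free CpG solutions with none, the carryover amount and the full amount. Mix two hours, chill overnight and centrifuge, or reproduce your own process.

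Next, read against corresponding blanks. For CpG 1018, mg/mL = A260/(25.6 × path length in cm). Obtain r₀ by dividing by the detergent-free concentration. If it is below one, drop components in turn to locate the cause.

Then lower LDAO, antigen solubility permitting, until r₀ equals one within replicate error. Only there should you add aluminum, calculate f = 1 − supernatant/control and fit a capacity. Judge it against the CpG-free zeta potential.

Finally, verify recovery with antigen and after storage. If LDAO must remain, consider binding CpG beforehand to aluminum hydroxide in about 2 mM phosphate.

The mechanism is inferred and not all laboratories agree on the effect, so measure r₀ yourself.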